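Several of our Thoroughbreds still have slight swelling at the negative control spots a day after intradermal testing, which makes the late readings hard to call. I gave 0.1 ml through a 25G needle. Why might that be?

The likeliest cause is mild injection trauma. Your 0.1 ml and 25G needle are within normal practice, but horses swell readily, and small bumps show clearly on thin Thoroughbred skin. Next time, try a fresh 27G needle, bevel up and almost parallel to the skin. Using 0.05 ml can also help, provided all sites match and you allow for the lower allergen dose.

The next candidate is the diluent, since glycerol or phenol can irritate, as can a contaminated vial. To check, inject your current diluent, a fresh vial and plain sterile saline in two affected horses, using both needle sizes. Swelling that follows the larger needle suggests trauma, swelling with both diluents suggests the formulation, and swelling with only the old vial means you should replace it. If everything swells, stroke the skin firmly with a blunt pen and look for a wheal over the next 15 to 30 minutes, which suggests dermographism.

For the readings you have, measure two perpendicular diameters and compare each site with that horse's own negative control. Count only reactions that are clearly larger and firmer, and record close calls as equivocal. Duplicate controls and a reading at four to six hours will make the next round easier to judge. Any spot that is growing, hot or painful needs checking for infection.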